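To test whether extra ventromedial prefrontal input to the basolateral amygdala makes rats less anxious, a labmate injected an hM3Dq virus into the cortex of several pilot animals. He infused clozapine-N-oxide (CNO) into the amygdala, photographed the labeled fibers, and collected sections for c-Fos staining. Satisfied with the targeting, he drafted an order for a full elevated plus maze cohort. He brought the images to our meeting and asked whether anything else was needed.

The order should wait until he knows which way CNO moves transmission. Although hM3Dq excites cell bodies, activating it on terminals can suppress their output. In slices of this projection, a reasonable provisional expectation is a loss of about one-third of the evoked current. He could therefore credit a behavioral change to stronger input when he had weakened it. Neither fiber images nor c-Fos can settle this, because neither measures release.

The evidence is slight, other laboratories' findings are mixed, and suppression is not established in living animals. He should check his own preparation as follows.

1. Co-express channelrhodopsin and hM3Dq in the projection, prepare channelrhodopsin-only controls, and allow about six weeks.
2. Cut amygdala slices that exclude prefrontal cell bodies. Hold neurons at −70 mV in picrotoxin and adjust the light to give submaximal excitatory currents near 100 pA. Deliver two pulses 50 ms apart every 30 seconds.
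3. Collect five stable minutes, add 10 μM CNO, and average the final five minutes. Calculate 100 × (CNO − baseline)/baseline and use a two-sided test. The sign of this change decides the project.
4. Divide the second amplitude by the first. If this ratio rises as the first current shrinks, release has probably fallen. Confirm that CNO alters neither measure in controls.
5. Compare the groups' drug-free ratios, in case expression itself affects release.

If transmission increases, he can run the maze as an activation experiment, giving CNO or vehicle to both receptor and control rats. He should also measure locomotion, since altered movement can distort arm exploration.

If transmission falls or stays flat, he should consider stimulating the terminals optogenetically or activating the cell bodies of retrogradely targeted neurons. Either choice needs its own validation and may recruit collaterals to other regions.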